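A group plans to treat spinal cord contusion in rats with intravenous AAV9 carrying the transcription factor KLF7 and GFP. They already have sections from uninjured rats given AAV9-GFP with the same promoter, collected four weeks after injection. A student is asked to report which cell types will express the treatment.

**1. Can the existing sections supply the answer?**

No. They lack both the injury and the cargo. A blood-borne vector meets endothelium first, and either factor can alter that tissue and the resulting labeling. Even with capsid and promoter matched, a cell type that dominates with GFP alone may barely appear with the therapy.

**2. Which experiment should the student run?**

Above all, give contused rats the actual KLF7 vector at the intended dose, route and time. Add injured and uninjured GFP-only groups. Sample around days 3 and 7 and at the endpoint, since early expression can vanish. Stain for GFP and KLF7 with CD31, NeuN, GFAP, Iba1 and Olig2. Report densities and percentages separately for lesion, rim and distant cord.

**3. How should the groups be read?**

The two GFP-only groups reveal the injury's effect, and the two injured groups reveal the cargo's. Test apparently negative populations for vector-derived RNA and genomes before excluding them. Evidence for such shifts is narrow and comes from mouse stroke, so their size in rat cord must be measured.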